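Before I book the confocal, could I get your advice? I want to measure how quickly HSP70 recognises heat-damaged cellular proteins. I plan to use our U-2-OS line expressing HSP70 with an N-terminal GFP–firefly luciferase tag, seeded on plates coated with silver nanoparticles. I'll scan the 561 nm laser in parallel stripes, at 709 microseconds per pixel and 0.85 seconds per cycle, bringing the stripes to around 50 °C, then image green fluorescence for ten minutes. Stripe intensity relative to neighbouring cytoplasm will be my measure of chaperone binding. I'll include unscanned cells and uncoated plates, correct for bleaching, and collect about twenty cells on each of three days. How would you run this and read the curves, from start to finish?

The silver converts laser light into heat, nearby proteins unfold, and HSP70 binds their exposed hydrophobic segments. Fluorescence reports that binding only if the tag stays inert. GFP remains folded at 50 °C, but ordinary firefly luciferase unfolds and aggregates in the low forties, which is why it is a standard chaperone substrate.

That makes me worry that your reporter will stick in the stripe by itself, and at 50 °C this is likely. Each fusion carries its own heat-sensitive client, which can aggregate or attract other HSP70 molecules while the GFP keeps glowing. You would probably see bright stripes, but their rise would mix recognition of cellular proteins with trapping of the tag. Unscanned cells and uncoated plates cannot separate these, because neither gets hot.

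I'd switch to HSP70 tagged with GFP alone before booking. Include free GFP and a substrate-binding mutant, such as V438F, at similar expression levels. GFP–luciferase without HSP70 would show how much the old tag accumulates.

Then record a baseline, apply identical heating, and image every second or so initially, slowing down for the rest of the ten minutes. Subtract background, correct for bleaching and normalise the stripe ratio to baseline. Extract the half-rise time, peak and decay per cell, treating days as your replicates. Accumulation above the mutant and free GFP supports substrate binding, and its half-rise time measures recruitment, including the time needed to diffuse there.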